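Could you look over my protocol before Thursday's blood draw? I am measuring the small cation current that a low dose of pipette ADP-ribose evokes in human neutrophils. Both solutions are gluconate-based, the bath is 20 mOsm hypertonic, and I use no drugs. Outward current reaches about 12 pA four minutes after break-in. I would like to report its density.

Add 100 µM NPPB to your bath from the outset. Dialysis alone turns on the neutrophil's “swelling-activated” anion current despite your extra osmoles, and gluconate carries it, so those 12 pA may be partly anionic. Perforated patch would prevent this, but would also exclude your ADP-ribose.

Confirm that NPPB spares your cation channel. Then, since the residue in gluconate is poorly quantified, switch to chloride late in a pilot recording, with free divalents matched and junction potentials corrected. If outward current rises, improve the block before reporting densities.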